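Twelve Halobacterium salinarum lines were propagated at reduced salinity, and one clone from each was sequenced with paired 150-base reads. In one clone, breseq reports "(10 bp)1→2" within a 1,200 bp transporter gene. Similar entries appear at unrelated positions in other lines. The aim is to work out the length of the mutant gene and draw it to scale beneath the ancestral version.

Treat this call as a probable insertion of an entire mobile element before calculating anything. The reason follows from how the reads arise.

Many of Halobacterium's insertion sequences enter DNA at staggered cuts. Filling the resulting gaps copies the target, of length t, so the product reads flank, target, element, target, flank. With ancestral length A and element length E, the mutant length is A + E + t.

Now break that product into 150-base reads. None spans the element. Internal reads match copies elsewhere, while reads from the two flanks each include the target and overlap by t bases on the reference. This probably explains why breseq can report just a doubled target.

A literal reading assumes E = 0 and gives 1,210 bp. If E were 1,400, the answer would be 2,610 bp.

Because real tandem duplications give the same notation, E must be measured. Look for element ends in clipped reads, amplify across the site beside the ancestor with extension for several kilobases, and sequence both ends. Draw any confirmed element between the repeats.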